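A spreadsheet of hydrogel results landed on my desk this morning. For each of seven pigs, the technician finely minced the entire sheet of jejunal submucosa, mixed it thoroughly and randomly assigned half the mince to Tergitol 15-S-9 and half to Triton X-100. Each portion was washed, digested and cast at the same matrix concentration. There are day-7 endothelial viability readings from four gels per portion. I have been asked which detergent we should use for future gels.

The usual approach is to compare the two halves from each pig, and its weakness is that halves may be different materials. With lengthwise strips, one can be smooth and the other wrinkled. On sheets, that difference can move endothelial viability far enough to invert a detergent ranking while DNA and collagen look alike.

Here, though, each sheet was minced and mixed before allocation. Both detergents received the same blend, so region cannot have tracked treatment. I can use the normal paired comparison.

I will average the four gels per portion and take Tergitol minus Triton for each pig. After plotting the seven differences to check consistency and outliers, I will report their mean with a 95% interval of ± 2.447 × s / √7, where s is their standard deviation. If the interval excludes zero, I will recommend the detergent it favors on viability. Otherwise I will say that these data do not settle the choice. My answer will apply to gels made from mixed tissue, which is what we intend to make.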